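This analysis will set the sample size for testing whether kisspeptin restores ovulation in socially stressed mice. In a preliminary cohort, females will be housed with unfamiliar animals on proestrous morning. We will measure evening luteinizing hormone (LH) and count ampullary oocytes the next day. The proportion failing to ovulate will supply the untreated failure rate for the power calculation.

We will count a failure only when both oviducts have been teased open completely and found empty, recording oocyte number and position otherwise. Flat LH and empty ampullae are insufficient, because some stressed mice carry oocytes further down, apparently from early ovulation. Including them would exaggerate the room for rescue and could leave the experiment underpowered.

The planning rate will equal mice with two empty oviducts divided by all evaluable stressed mice. It describes absence by collection only. Because early release is poorly characterized, we will estimate its frequency locally.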